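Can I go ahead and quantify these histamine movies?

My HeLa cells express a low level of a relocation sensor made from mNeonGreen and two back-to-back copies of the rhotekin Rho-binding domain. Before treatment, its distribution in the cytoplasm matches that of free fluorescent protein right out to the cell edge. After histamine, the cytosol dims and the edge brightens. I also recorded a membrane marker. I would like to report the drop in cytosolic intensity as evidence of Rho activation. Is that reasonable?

Yes, the standard analysis fits your data. Repeating a binding domain causes trouble when it puts the sensor on the membrane before stimulation, as can happen with two directly joined WASp CRIB domains in a Cdc42 probe. Your domains come from rhotekin, for which repetition is a useful way to strengthen the sensor, and your starting images show no enrichment at the edge. There is no reason to rebuild it.

Draw a cytosolic region in each cell, avoiding the nucleus and the periphery. Subtract background, average the frames preceding histamine, and average a consistent window during the response. Percent depletion is then 100 × (1 − after/before). Plenty of fluorescence can remain in the cytosol during a real response.

As usual, confirm that the membrane-to-cytosol ratio goes up, and inspect the marker channel to make sure that contraction or a change in thickness does not explain the signal. Compare cells of similar brightness, because extra unbound sensor reduces the percentage. You can then report the relocation as evidence that histamine activates Rho.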